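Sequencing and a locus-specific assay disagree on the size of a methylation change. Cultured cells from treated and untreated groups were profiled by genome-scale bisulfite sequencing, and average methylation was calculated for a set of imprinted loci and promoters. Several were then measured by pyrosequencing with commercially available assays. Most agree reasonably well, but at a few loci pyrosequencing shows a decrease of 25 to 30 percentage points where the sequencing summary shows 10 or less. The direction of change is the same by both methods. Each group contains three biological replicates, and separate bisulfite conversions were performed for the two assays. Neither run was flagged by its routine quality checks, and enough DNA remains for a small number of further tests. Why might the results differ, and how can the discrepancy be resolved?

Most likely the methods are averaging different CpGs. Pyrosequencing reads a handful, whereas a regional average can dilute a local change with unaffected flanks. Obtain the assay coordinates from the supplier and recalculate the sequencing result for exactly those CpGs in each replicate. If the values agree, the change is simply narrower than the annotated region or partly outside it. Catalogued imprint boundaries are approximate, so if an assay lies beside or between intervals, plot the CpGs there to see whether the region needs redrawing.

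If the pyrosequenced CpGs have few or no reads, sequencing cannot check the result. If they are well covered and still disagree, suspect PCR bias in the pyrosequencing assay, and run 0, 25, 50, 75 and 100% methylated standards, recalibrating or redesigning if the response is curved.

Save the remaining DNA for unresolved loci, using deep bisulfite amplicon sequencing with independent primers spanning the pyrosequenced sites.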